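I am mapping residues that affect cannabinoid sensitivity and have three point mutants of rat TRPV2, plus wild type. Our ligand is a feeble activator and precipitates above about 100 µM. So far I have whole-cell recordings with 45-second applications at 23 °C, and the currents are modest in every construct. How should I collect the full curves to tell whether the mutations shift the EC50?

A Hill fit assumes steady-state currents, and with a weak ligand, rat TRPV2 may take many minutes to get there at room temperature, even once sensitized. With timed applications, a slower mutant could pass for a less sensitive one.

Give each cell a single heat exposure, then do all the dosing warm. In calcium-free, ligand-free solution at −70 mV, raise the temperature at 5 °C/s to about 60 °C. Settle at 42 °C, collect a baseline, and apply 10, 30, 60 and 100 µM, each until the current stops changing. Use a fresh coverslip every time, and heat your vehicle and untransfected controls too.

After baseline subtraction, fit I = Imax/[1 + (EC50/c)^h] at each voltage, with c as concentration and h as Hill slope. Compare these apparent EC50 values only where the curves level off.

Experience with this protocol is narrow, so first check each construct's heat threshold, near 55 °C for wild type, and its standing current at 42 °C. Mutations can change both.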